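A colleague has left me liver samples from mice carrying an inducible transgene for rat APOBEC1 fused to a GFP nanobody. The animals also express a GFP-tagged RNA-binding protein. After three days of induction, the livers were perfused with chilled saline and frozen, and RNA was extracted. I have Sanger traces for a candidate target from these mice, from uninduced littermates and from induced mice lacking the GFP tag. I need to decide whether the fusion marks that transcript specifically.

The usual approach is to read T/(C+T) as the extent of editing, and its flaw is that a blank can reflect reaction conditions rather than a lack of binding. That happens with purified fusion, which may show nothing at 75 mM NaCl or 25 °C and needs about 20 mM NaCl at 37 °C. Labs disagree on how general this is, so with purified protein I would check by titrating salt.

These mice, however, made the enzyme in their own cells. Editing took place over three days in living tissue, where I have no reason to apply those limits. The chilled saline came afterwards and could not remove the edits. I can proceed normally.

I will measure sense-strand peaks at each cytosine, calculate T/(C+T) and use the uninduced littermates to establish baseline. Values below roughly 5–10% will count as undetected. Then I will compare induced animals with and without the GFP tag. Editing that is consistently higher with the tag will support specific marking of the transcript.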